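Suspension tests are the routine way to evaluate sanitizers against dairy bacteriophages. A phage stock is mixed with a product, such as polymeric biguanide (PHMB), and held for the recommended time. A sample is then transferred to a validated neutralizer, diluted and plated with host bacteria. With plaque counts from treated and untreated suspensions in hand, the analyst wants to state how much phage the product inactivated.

One plate cannot answer this question. PHMB may bind infectious phages together so that many register as one, an effect that neutralizer controls never test. Sample several contact times and plate successive tenfold dilutions of each, continuing past the first expected blank. Look for counts that fail to fall tenfold and for titers that recover by more than the water control varies. If either recurs, suspect aggregation and withhold the log reduction. If neither does, report a reduction in plaque-forming units, and seek electron microscopy before claiming destruction.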